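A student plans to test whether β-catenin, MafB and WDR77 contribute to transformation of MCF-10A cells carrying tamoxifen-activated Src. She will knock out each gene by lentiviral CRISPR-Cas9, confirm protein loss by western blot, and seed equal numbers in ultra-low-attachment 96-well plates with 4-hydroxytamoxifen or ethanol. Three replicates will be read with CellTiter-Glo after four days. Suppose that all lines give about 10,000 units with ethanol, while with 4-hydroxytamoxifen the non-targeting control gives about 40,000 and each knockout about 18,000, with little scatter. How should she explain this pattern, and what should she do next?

Ultra-low-attachment plates deny cells the anchorage that normal MCF-10A cells need to proliferate. Activating Src with 4-hydroxytamoxifen lets them survive and grow in suspension, and CellTiter-Glo measures ATP as an estimate of viable cell mass.

Src activation raises the control signal fourfold, but each knockout's only 1.8-fold. The gain over ethanol falls from 30,000 to 8,000 units, a reduction of about 73%. The matching ethanol readings argue against unequal seeding or a general loss of viability. She should conclude that β-catenin, MafB and WDR77 each contribute to Src-driven anchorage-independent growth. The remaining response could reflect parallel pathways or some unedited cells, and the similar effect sizes do not by themselves place the proteins in one pathway.

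Next, she should repeat the experiment with independent guides and restore each protein using a guide-resistant cDNA. Measuring attached growth would show how selective the requirement is for transformation, and soft agar assays would extend the finding to colony formation.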